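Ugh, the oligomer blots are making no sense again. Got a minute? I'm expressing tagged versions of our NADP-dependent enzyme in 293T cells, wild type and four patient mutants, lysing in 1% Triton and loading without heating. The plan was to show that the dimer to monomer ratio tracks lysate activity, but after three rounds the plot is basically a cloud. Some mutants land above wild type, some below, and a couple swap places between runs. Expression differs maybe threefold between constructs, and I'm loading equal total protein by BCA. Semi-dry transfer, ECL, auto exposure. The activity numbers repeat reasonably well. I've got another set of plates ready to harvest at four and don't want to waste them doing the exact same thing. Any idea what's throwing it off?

My best bet is that the blot isn't measuring the ratio reliably, since activity repeats while the mutants swap places. I'd suspect these, in order:

- Detection and transfer are varying. ECL can saturate the stronger band, and semi-dry transfer can underrepresent dimers. Use wet transfer and fluorescent secondaries, or fixed, unsaturated exposures.
- Dimers are changing after lysis. SDS, warmth and cofactor dilution can separate them, while oxidation can create false ones. Keep timing and SDS identical, run cold, and add 100 µM NADP+ to the lysis buffer.
- Expression is confounding the comparison. Equal BCA loading leaves threefold differences in enzyme, affecting both dimerization and activity. Match tagged protein using untransfected lysate.

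At four, lyse one set cold with NADP+ and snap-freeze any spare washed pellets. Split each lysate for activity, an unheated gel, a boiled and reduced gel, and crosslinking. If you have DSS, try 0.5 to 1 mM for 30 minutes at room temperature in HEPES or PBS, then quench with 50 mM Tris.

Run a twofold wild-type dilution series on duplicate gels. If the same sample gives different ratios, fix the blot first. If only separate lysates disagree, use crosslinking or blue native PAGE.

Then plot dimer/(dimer + monomer) against activity per tagged protein, after subtracting empty-vector activity. A mutant that remains an outlier may simply dimerize normally and catalyze badly.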